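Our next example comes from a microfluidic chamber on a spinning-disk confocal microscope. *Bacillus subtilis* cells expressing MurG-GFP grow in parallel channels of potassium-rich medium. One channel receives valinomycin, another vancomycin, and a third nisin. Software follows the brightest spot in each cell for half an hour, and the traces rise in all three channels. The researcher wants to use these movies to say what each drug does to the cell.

Such traces arise whenever MurG crowds together. Lipid II binders cause crowding, but so does depolarization, which clusters the fluid domains carrying MurG. The brightest spot therefore cannot separate them. Mask the large foci, then follow small foci and interior fluorescence, using untreated cells to gauge bleaching. Expect small foci to linger with valinomycin and vanish with vancomycin, while nisin also lights up the cytosol. These patterns are qualitative, so verify them in your chamber, and settle mechanism by measuring membrane potential and the movement of unclustered MreB.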